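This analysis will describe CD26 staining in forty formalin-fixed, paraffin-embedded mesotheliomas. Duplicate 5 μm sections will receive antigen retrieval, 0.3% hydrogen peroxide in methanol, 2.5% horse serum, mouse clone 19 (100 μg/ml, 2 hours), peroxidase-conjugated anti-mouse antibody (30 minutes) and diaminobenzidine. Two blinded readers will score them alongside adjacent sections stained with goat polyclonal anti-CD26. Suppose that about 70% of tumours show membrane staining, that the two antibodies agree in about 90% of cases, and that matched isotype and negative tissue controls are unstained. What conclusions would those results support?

Let's start with the concentration. At 100 μg/ml we have roughly 670 nM IgG, about ten to a hundred times a usual staining concentration. Two hours should bring accessible specific sites near saturation, while weak background binding can keep rising with dose. Could stickiness explain our positives?

It would have to outline membranes in about 28 tumours while sparing the other twelve and the negative tissue. General IgG stickiness should also appear with the matched isotype at the same concentration, and that is blank, which excludes appreciable endogenous peroxidase and secondary antibody background too.

Clone 19 could still have its own cross-reactivity, but then an independent goat antibody would need to pick out nearly the same tumours. With both calling about 70% positive, chance gives us roughly 58% agreement. We have 90%, or 36 of 40, for a kappa near 0.76. A major artefact is therefore unlikely.

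We can conclude that clone 19 detects CD26 in paraffin sections under these conditions, agrees well with the polyclonal, and shows membrane expression in most of these mesotheliomas. Our estimate is 70%, with a rough 95% interval of 55 to 82%. The four or so discordant cases merit review but don't undermine that reading.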